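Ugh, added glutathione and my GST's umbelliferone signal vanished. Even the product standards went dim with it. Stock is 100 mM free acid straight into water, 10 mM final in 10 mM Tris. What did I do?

You almost certainly acidified the assay. Glutathione free acid gives a stock near pH 3, and 10 mM of it overwhelms 10 mM Tris, probably leaving the wells around pH 4. Umbelliferone's bright signal under the usual 360 nm excitation comes mostly from its anion, with a pKa near 7.7, so it goes dim in acid. That explains the standards, and your enzyme would barely work at that pH either.

To confirm, spot the complete mix on pH paper, then add about a tenth of a volume of 1 M Tris, pH 8, to a dim standard well. The fluorescence should come straight back. Don't reuse the enzyme from those wells, but your untouched enzyme stock is fine.

Remake the glutathione by dissolving 307 mg in about 7 mL of water, bringing it to pH 7 with roughly 1 mL of 1 M NaOH, and making up to 10 mL for 100 mM. Add the last of the base slowly, since overshooting speeds oxidation. Keep it on ice for the day or freeze single-use aliquots. Raise the buffer to 50 to 100 mM as well, and check the pH of the finished mix at assay temperature.

I'd also drop to 1 to 2 mM glutathione unless you know you need 10. If your substrate is an umbelliferyl ester, glutathione will cleave it without enzyme once the pH is restored, so include a no-enzyme blank and add substrate last. If that blank is high, phosphate at pH 7 will lower it at some cost in brightness. Make the standards in the same final mix, glutathione included.

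If the standards stay dim at the correct pH, compare fresh umbelliferone with and without neutralised glutathione on one plate at fixed gain. If both are dim, check the reader settings, and if only the glutathione well is, try a fresh bottle.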